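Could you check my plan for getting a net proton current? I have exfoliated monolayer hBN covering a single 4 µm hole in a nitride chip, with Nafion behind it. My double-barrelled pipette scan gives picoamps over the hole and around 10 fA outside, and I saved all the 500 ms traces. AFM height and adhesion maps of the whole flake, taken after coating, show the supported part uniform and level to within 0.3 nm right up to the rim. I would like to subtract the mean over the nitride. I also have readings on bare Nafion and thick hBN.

A quick average of the full traces would mix landing transients into your proton current, so use only their settled ends. Your choice of background is fine.

Supported monolayer can be an unsafe blank when a wrinkle runs across it to a polymer-backed hole, because protons may cross the crystal and move along the space underneath. Such wrinkles stand a few nanometres high. Your images were taken after coating, cover the entire flake, and show the supported part level to 0.3 nm. There is no channel to trace, and your readings outside the hole are at the expected noise floor. Go ahead with the subtraction.

1. Look at a few traces to see that they have levelled off, then take the mean of the closing 100 ms at every position.
2. Compare the current flowing between the barrels inside and outside the hole. Similar values mean that the contrast does not come from wetting. Drop any failed landings.
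3. Check your reference readings. Bare Nafion should greatly exceed the monolayer, and thick hBN should stay in the noise.
4. Outline the hole and mark a rim band about one meniscus width to either side. Landings there can straddle the edge, and the strained rim may be more active.
5. Average all the supported hBN pixels beyond that band to obtain the blank, and record their spread.
6. Calculate net current as settled current minus blank. With picoamp signals, the correction should be about one percent or less.
7. Plot log-current histograms for the support, rim and interior, separating any visibly different features within the hole. Report the mean net current and spread for each, with the voltage and probe size.

If a later scan shows a repeatable bright spot out on that flat support, examine it for leakage or damage. Nothing in your present data calls for further imaging.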